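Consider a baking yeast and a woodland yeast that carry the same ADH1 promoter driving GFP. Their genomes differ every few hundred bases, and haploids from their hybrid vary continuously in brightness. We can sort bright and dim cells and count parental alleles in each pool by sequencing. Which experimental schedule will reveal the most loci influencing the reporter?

Let one parent's alleles at neighboring loci have additive effects a and b. A fraction R of progeny are recombinant, which reverses the neighbor's contribution. The first locus therefore shows

a + b(1 − R) − bR = a + b(1 − 2R).

If b = −a, only 2Ra remains.

The first meiosis gives R = r. Under random mating, each later one adds about r/2, because the partner chromosome carries the other parent's allele half the time. Thus, for close loci, R ≈ r(n + 1)/2 after n meioses. With r = 0.03, one meiosis exposes 6% of the effect and three expose about 12%.

Sorting shifts frequencies roughly in proportion to this exposed effect and creates no recombinants. Crossing once and sorting hard therefore leaves such pairs faint.

The schedule follows. Sporulate the hybrid, intermate and resporulate twice in large, unselected populations, and only then sort and sequence both tails. Keep frequency differences signed so that opposing neighbors stay distinct. Spend only leftover time on re-sorting.

Evidence that such pairs are common is indirect, and laboratories' findings disagree. Test your cross by comparing replicated peaks at n = 1 and n = 3.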